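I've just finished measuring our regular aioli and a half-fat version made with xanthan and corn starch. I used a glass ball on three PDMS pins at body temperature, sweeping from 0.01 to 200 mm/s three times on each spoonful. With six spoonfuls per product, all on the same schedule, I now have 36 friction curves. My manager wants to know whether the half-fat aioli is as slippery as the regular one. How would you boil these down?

Reduce them to six curves. For each aioli, average the six first sweeps speed by speed, with standard deviations, then do likewise for the second and third sweeps. Compare the products at matching sweep numbers.

Resist throwing away the first as running-in, since it is your only view of nearly undisturbed aioli. Each pass works the sample further, and a starch-and-gum recipe can lose friction faster until it resembles the regular one. If the gap closes after sweep 1, tell your manager that they match only after shearing.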